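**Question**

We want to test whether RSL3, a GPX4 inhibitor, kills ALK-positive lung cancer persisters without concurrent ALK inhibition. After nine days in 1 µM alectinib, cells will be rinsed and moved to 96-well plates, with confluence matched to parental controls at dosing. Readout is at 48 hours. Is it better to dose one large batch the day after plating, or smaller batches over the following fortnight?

**Best answer**

People will warn you that crowding protects against ferroptosis, but you have matched confluence. I'd focus on the fact that you want to show a factor is unnecessary using material that has just been steeped in it. Leaving something out of the recipe tests nothing if the sample still provides its effect. For example, cells engineered for sensitive sugar detection light up with no ligand added, probably because ordinary cultures already offer sugars to bind.

Your equivalent of that unnoticed ligand is leftover ALK suppression. Next-day RSL3 may effectively be combination treatment, so even spectacular killing wouldn't show that ALK inhibition is unnecessary.

Choose the smaller batches. In these persisters, ALK phosphorylation is still suppressed after one drug-free day, possibly because alectinib stays inside cells. It is back by day 15, but when it returns is unknown.

Take samples at 0, 1, 3, 7 and 15 days and at each readout. Blot phosphorylated and total ALK, using parental cells and persisters kept on drug to define full and zero recovery. At the earliest recovery, run RSL3 with and without alectinib, and retest tolerance. If tolerance and RSL3 sensitivity have faded together, the question stays open. Write "without concurrent ALK inhibition" only if killing occurs with ALK activity verified during the assay.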